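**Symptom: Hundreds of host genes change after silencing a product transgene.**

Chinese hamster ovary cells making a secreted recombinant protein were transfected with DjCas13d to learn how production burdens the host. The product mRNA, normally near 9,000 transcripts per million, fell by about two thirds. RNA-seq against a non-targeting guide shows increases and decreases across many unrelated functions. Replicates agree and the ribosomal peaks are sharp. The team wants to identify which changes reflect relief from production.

**Remedy:** Repeat the knockdown with hfCas13d and the same spacer, alongside its own non-targeting control. Expect broadly similar silencing and probably a much shorter gene list. If silencing is too weak, screen more spacers. Do not rely on diluting DjCas13d, which can distort expression even at low activity.

**Likely cause:** So plentiful a message activates a large pool of DjCas13d, which then attacks host RNAs as well. Sharp ribosomal peaks do not rule this out, and the control lacks the activation needed to reveal it.

**Checks:** See whether the Cas13d transcript itself declined in targeted samples. Co-transfect an untargeted fluorescent marker, read it at 24 to 48 hours, and divide targeted by control signal for each enzyme. Ratios that stay below one on repetition suggest bystander damage. At comparable silencing, treat DjCas13d-only changes as suspect.

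**Limits:** The preference derives from human and mouse lines, and not all labs find it, so run these checks in your hamster cells. At this extreme abundance hfCas13d may also cut bystanders, so confirm important genes with siRNA.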